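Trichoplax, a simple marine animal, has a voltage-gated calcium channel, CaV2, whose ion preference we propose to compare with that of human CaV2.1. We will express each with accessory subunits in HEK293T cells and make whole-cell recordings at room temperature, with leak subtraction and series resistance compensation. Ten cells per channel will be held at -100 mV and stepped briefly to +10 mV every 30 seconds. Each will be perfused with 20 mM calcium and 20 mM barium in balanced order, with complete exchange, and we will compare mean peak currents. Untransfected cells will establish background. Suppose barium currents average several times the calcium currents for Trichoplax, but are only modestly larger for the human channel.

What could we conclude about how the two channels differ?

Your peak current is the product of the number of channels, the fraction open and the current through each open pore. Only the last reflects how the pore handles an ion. Comparing solutions within one cell cancels channel number, provided the same number remain available at every pulse. Do they? Balanced order handles a drift common to both solutions, but cannot remove a decline that happens in only one. Your mean would then depend on how many sweeps you averaged.

Reasoning goes no further, since your rests look generous. The limited experimental evidence on this particular channel indicates that its barium current falls with repeated steps, even a minute apart, whereas its calcium current does not. Overlaying consecutive sweeps should show you this. A strong negative prepulse prevents the decline by an unexplained mechanism, and the barium-to-calcium ratio then settles near 1.5, much like that of human CaV2.1.

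You could not claim a different ion preference, and I doubt the large gap will survive. Repeat the recordings with a 50 ms step to -200 mV directly before each test pulse, whichever channel or ion you use. Confirm that the peaks are level before averaging, and monitor leak, because that voltage strains seals.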